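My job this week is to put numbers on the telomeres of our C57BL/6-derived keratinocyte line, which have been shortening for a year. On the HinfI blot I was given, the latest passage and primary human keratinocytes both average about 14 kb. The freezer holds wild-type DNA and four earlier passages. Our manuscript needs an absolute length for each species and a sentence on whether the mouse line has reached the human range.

Writing "both 14 kb" would overstate the mouse repeats perhaps threefold. About 10 kb of a mouse fragment is subtelomeric, compared with a few kilobases of a human one, so our line may already be far shorter than the human cells. A footnote wouldn't rescue that conclusion.

I need our own offset. I'll digest the wild type and all passages, measure the digests fluorometrically, and load equal masses for pulsed-field separation. The short samples also go on a constant-field 0.7% gel to catch fragments below 5 kb.

After denaturing and probing, I'll use background-subtracted intensities ODᵢ at lengths Lᵢ to get I = ΣODᵢ and M = ΣODᵢ/Σ(ODᵢ/Lᵢ). Fitting M = S + kI within each gel gives the offset S, provided the plots are straight and agree.

The manuscript gets M − S, its uncertainty and the raw mean, beside a human value with its own offset removed. I'll check the ratio by quantitative FISH on mixed metaphases. If M is barely above S, I'll sequence instead.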